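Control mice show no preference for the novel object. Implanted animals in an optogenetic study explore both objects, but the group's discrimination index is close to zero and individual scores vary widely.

If the controls show no preference, the task isn't working yet, so you can't interpret the stimulation. I'd check these causes, in order.

1. The objects may differ in appeal. With counterbalancing, a favourite produces exactly this wide scatter around zero. Offer both to naive mice, and choose a distinct, unclimbable pair that they explore equally.
2. Exploration may be too brief for learning or a stable score. Handle for five days, give three ten-minute tethered habituation sessions at about 20 lux, and require 20 seconds of sample exploration within ten minutes.
3. The delay may be too long. Establish the task at one hour before trying 24.
4. Scoring may dilute the preference, which fades quickly. Score the first two or three minutes blind, counting only the nose pointing at the object within 2 cm.
5. The tether or light may distract them, even without an opsin. Suspect the light more if it's on during the test, when flashes may compete with the exploration you're scoring. Support the cable and cover the ferrule junction.

Your existing videos are the quickest way to tell. Split the index by novel object identity and side, plot it against sample exploration, and rescore the opening minutes.

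Then pilot the fixes with fresh objects in about ten tethered controls on your intended light schedule, looking for an index around 0.2 or higher. If that fails, run unimplanted mice with a ten-minute delay. Success there suggests adding back the delay, tether and light one at a time.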